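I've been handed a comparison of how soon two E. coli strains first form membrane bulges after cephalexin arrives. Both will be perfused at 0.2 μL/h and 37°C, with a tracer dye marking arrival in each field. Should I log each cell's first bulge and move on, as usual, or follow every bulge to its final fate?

Unequal tubing delays are the obvious worry, but the dye gives each field its own time zero.

More interesting is that liquid will be passing something loosely held, which can leave a later measurement describing a displaced object. Microneedles can lift out of skin under a drug reservoir and make the drug seem impermeable. Here, flow can detach bulges, which stop growing and persist, probably contributing to longer times to rupture. For lifetimes, I'd need to score detachment and use a flow-only baseline.

However, that error accumulates after a bulge exists, and my clock stops when it first appears. Bulges may well detach, but that can't change a time already recorded.

I'll log and move on. With frames every two seconds, I'll measure from dye arrival until each cell's first bulge passes a radius of 0.2 μm, and compare the two distributions.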